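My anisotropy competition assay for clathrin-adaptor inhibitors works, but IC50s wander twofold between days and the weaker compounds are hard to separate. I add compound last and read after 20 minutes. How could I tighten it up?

My first suspicion is that 20 minutes isn't long enough, because adding compound last means waiting for bound tracer to dissociate. Read one sealed plate at 10, 20, 40, 60 and 120 minutes, and use a time after the IC50s stop moving. Mix and spin the plate, and try preincubating protein with compound before adding tracer. Both orders should agree at equilibrium.

If the curves are already stable at 20 minutes, as they may be with a weak peptide tracer, look at variation in active protein and temperature. Use single-use aliquots, spin them after thawing, bring everything to reader temperature and run a quick protein titration each day. Aim for about 50 to 60 percent of tracer bound, because excess protein raises IC50s and pushes weak compounds off the top of your range.

Compound handling comes next. Make dilutions in DMSO, match the final DMSO in every well and include 0.01 percent Tween-20. For weak compounds, go as high as solubility permits and fix the bottom plateau to your fully displaced control, as incomplete curves fit poorly. Check total intensity for fluorescence or scatter at the top doses.

Finally, put a reference inhibitor on every plate and compare close compounds side by side over three days. Twofold drift is fairly ordinary, and potency relative to the reference is usually tighter.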